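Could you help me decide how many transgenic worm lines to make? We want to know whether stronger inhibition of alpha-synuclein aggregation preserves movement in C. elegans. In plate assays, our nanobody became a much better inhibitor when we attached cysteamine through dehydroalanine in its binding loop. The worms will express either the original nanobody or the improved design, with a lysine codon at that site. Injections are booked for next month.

Settle whether the lysine nanobody is improved before counting lines, or you may compare two equally modest inhibitors. Worms will insert L-lysine, while your chemistry creates both epimers and may reshape the loop. The benefit can disappear on encoding, though evidence is too sparse to say how often.

Purify the lysine nanobody now. In a single aggregation experiment, test matched dilutions of it, the original, the adduct and a chemically treated lysine sample that controls for reaction conditions. Inject only if untreated lysine equals the adduct in potency and mechanism. Otherwise, these lines cannot answer your question.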